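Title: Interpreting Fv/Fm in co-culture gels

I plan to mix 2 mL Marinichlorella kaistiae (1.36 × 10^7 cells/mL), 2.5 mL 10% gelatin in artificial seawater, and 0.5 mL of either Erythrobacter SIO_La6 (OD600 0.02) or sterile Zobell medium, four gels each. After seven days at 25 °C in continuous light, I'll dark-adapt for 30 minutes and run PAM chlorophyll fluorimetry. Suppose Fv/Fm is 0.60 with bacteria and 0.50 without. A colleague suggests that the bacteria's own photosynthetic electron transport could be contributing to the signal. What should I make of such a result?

Your colleague's idea has a basis, since some Erythrobacter strains carry bacteriochlorophyll a and perform anoxygenic photosynthesis. Fv/Fm was developed on leaves and algal suspensions, and it assumes that the detected fluorescence comes mainly from photosystem II, that darkness reopens its reaction centres, and that the flash closes them all. We can ask whether your gels meet those conditions.

The bacteria have no photosystem II, and bacteriochlorophyll emits at roughly 850 to 900 nm, well beyond the chlorophyll a peak. A detector with only a long-pass filter could admit some of that, but continuous light generally suppresses pigment synthesis in these bacteria. They also start at an OD600 of just 0.002, against about 5.4 million algal cells per mL. Even after substantial growth, their pigment should be tiny by comparison, whereas raising 0.50 to 0.60 would require added variable fluorescence of at least a quarter of the algal Fm. That is very unlikely.

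Gelatin and Zobell medium could add a constant background, which lowers the ratio. However, both sets contain the same gelatin, and the controls would need an extra background of about half their true F0 to explain the gap. That is improbable at this algal density, and a cell-free gel lets you subtract it.

Unlike a stirred suspension, a gel can also run short of oxygen in darkness, reducing the plastoquinone pool and depressing Fv/Fm. Bacterial respiration would worsen that, so it would tend to hide your difference.

I would read the result as a real improvement in the algae's maximum photosystem II efficiency in co-culture, consistent with less nutrient or light stress. It would not by itself establish faster growth, greater carbon fixation or the mechanism. Use the same saturating flash and geometry throughout, and include a bacteria-only gel, which I expect to show essentially no variable fluorescence.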